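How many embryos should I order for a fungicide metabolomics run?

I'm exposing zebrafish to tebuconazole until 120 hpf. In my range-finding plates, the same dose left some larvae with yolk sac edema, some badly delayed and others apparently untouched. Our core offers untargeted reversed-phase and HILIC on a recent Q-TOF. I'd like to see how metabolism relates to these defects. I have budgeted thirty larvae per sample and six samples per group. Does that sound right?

**Best answer:** Budget for one larva per sample. On a sensitive Q-TOF, a single larva can deliver as many quality-filtered features as ten. More importantly, your swollen and delayed fish may have distinct profiles while their normal-looking siblings resemble controls. A tube of thirty averages all of that together.

1. Test the assumption, because experience differs between labs. Extract one, two and ten larvae and compare filtered features. Equal counts don't guarantee the same metabolites or precision, so check those too. Pool only if singles clearly fall short, as they may with younger embryos, weaker instruments or scarce targets.
2. Pick about three doses giving 1–20% lethality, also weighing severe effects such as failed hatching.
3. Expose about 16 embryos per dose in separate wells, alongside same-clutch vehicle controls. Score and freeze each survivor separately. Analyze 8–12 per group, spanning normal and abnormal fish.
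4. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge. Begin with 20 µL injections for reversed-phase and 4 µL for HILIC, in both polarities.
5. Make a reference from pooled spare controls, diluted to one larva equivalent. Every batch needs about five aliquots, blanks and a 50–200% dilution series.
6. Retain features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference RSD below 60%, and detection in at least 80% of dilution and biological samples. You may lose over nine-tenths of the raw list.
7. Divide intensities by the batch reference median, then by the same-clutch control median.

Finally, color a PCA plot by phenotype, looking at later components if severe defects dominate the first. Count raised and lowered features per dose. If raised features dwindle while lowered ones multiply alongside severe delay, suspect general toxicity and interpret a lower dose. None of this establishes whether metabolic changes cause the defects.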